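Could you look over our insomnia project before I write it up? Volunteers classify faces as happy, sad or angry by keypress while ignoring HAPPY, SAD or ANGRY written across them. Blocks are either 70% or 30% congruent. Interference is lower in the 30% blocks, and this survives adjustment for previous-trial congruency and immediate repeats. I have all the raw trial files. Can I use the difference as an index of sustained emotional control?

First adjust for the response each word last accompanied. Words retrieve that response across intervening trials, which your covariates overlook, and your proportions change which trials benefit. This alone could generate the difference.

In the raw files, look back to each word's most recent occurrence for that volunteer and block. Set `match` to +0.5 when that response is required again, otherwise −0.5. Fit your multilevel model with and without it on identical trials. Published findings are mixed, so let this comparison decide. If the congruency-by-block term disappears, your index needs neither control nor cumulative learning to explain it.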